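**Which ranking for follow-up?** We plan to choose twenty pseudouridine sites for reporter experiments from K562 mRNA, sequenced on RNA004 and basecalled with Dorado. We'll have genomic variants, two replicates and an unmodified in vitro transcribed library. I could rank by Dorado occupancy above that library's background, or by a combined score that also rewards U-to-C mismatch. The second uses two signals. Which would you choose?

**Best answer:** The first. Your second signal is a fault in the readout, and a fault is useful corroboration only while real targets reliably provoke it. Once the technology mostly corrects it, rewarding it demotes real targets and favours whatever else still causes faults.

RNA002 often mistook pseudouridine for C, but RNA004 can report around 90% occupancy or more at a fully modified site with hardly any mismatch. Your combined score could push excellent candidates below positions whose Cs come from mismapping or overlooked variants. You might then spend reporter constructs on the wrong sites.

Give low mismatch no penalty, and keep C calls out of the modified count. After excluding variants, require 20 reference-matching reads classified as modified or canonical. Calculate the modified fraction, subtract the false-positive rate for that centred 9-mer in your unmodified library under identical settings, and rank everything reaching 20%. Set aside high-mismatch sites with little Dorado signal for separate testing.

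For real corroboration, use chemical mapping in K562, since replicate agreement alone doesn't earn high confidence. Other labs have had mixed results on the vanishing miscall, so check both signals on matched modified and unmodified oligos for your leading candidates before cloning.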